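Does a larger amount mean faster traffic? In uridine uptake assays, blocking background transporters more fully can actually raise the uridine in control cells. Possibly the blocker prevents escape, trapping even the cells' own supply, which mass spectrometry also counts.

Likewise, the histone H3.3 usually marks rapid replacement of DNA-packaging proteins. Yet at certain chromatin boundaries in fly cells it peaks where replacement is slower, perhaps because it lingers there. Both readings depend on leaving as well as arriving.

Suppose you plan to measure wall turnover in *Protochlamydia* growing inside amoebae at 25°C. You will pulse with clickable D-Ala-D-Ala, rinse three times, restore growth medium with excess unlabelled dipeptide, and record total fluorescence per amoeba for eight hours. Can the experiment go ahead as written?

This also takes a rate from a stock, in which gains can cancel losses. Wall label corresponds to uridine or H3.3, except that the suspect flow is inward. *Chlamydia* keeps incorporating retained probe despite competitor, making a short-lived wall look stable. *Protochlamydia* might too, or might really turn over slowly, so test it first.

1. Find a reversible inhibitor that prevents labelling, trying 125 µM MP265.
2. Chase with inhibitor or vehicle, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly.
3. Release extra wells into probe-free medium after an hour. Signal returning within another hour would indicate a reservoir.
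4. Report slow turnover only if label persists under the verified block.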